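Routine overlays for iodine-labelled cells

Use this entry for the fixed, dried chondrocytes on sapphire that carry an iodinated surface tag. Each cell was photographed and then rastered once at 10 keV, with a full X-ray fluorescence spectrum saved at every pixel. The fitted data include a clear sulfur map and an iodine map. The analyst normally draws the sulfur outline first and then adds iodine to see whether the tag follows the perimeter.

Both maps come from one 10 keV pass. Acquisition order matters when a separate 5 keV scan can shrink a dried cell before its label is mapped. No such scan occurred here, so proceed normally.

1. Draw the sulfur outline, which is clear enough to need no further exposure.
2. Overlay iodine directly, because both signals were recorded simultaneously at each pixel.
3. Report the tag's position relative to that outline. Experience with beam shrinkage differs between labs, and a glance at the existing photograph will confirm the cell's shape.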